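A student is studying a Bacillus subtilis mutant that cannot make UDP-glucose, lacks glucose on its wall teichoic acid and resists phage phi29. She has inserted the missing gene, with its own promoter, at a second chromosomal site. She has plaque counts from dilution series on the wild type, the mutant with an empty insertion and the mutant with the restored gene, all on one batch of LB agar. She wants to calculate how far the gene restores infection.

Each measured titer equals the phage concentration multiplied by the chance of forming a plaque, which depends on strain and medium. Dividing by the wild-type titer cancels the concentration, giving efficiency of plating.

Had a sugar been added to induce the gene, strain differences and sugar effects could be confused, because sugar alone can rescue such mutants. Here the gene uses its own promoter and every lawn shares one medium, so only genotype varies. Compare the two mutant strains' efficiencies directly, and credit the increase to the restored gene.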